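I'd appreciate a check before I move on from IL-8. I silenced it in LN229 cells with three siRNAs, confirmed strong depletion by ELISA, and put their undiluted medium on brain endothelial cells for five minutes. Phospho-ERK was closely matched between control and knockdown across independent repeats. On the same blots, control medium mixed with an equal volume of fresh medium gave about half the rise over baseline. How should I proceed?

Accept the negative result for these conditions. A knockdown can be hidden when medium is so potent that the remaining ligand still drives a maximal response. However, halving your medium roughly halves the signal, so the assay already responds to a loss of stimulus and further dilution would only weaken it.

Normalise phospho-ERK to total ERK, and report the undiluted comparison with its confidence interval and the ELISA values. State that IL-8 depletion had no detectable effect on this readout, then test your next candidate.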